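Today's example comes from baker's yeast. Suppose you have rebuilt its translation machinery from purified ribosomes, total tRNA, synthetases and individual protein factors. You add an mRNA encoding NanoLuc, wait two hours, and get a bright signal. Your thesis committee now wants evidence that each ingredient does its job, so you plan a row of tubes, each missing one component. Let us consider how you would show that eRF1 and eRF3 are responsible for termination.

You might predict a dark tube, with the enzyme trapped on stalled ribosomes. But given hours and no competing release factors, a mismatched aminoacyl-tRNA can apparently decode the stop codon. The ribosome carries on, and the lengthened enzyme may shine almost as brightly. So the thing to measure is the size of the product.

Tag the reporter at its N terminus. Count the codons from its stop to the next in-frame stop, and to the end of the transcript, and multiply by 0.11 kDa. Forty codons add about 4.4 kDa, so pick a gel that can show that.

Divide every reaction between the luminometer and a Western blot, including a tube without eEF2 to show what failed synthesis looks like. Plot light on a linear axis, allowing for both main bars to be high. If a small gap matters, get a standard deviation from a pilot and run 16 × (standard deviation / difference)² independent reactions per condition. That gives about 80% power at 5% significance.

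Now for the decisive observation. Do bands move upward without release factors? Read the entire lane, because protein divided among several bands looks deceptively scarce, and some may remain at normal size. Scale up if it is faint, and remove any tagged elongation factor that warps the gel.

Next, digest an aliquot with RNase A. A shift that collapses indicates peptidyl-tRNA, while one that survives suggests extra amino acids. To see peptidyl-tRNA reliably, use a neutral-pH gel and a known stalling construct.

Bright light does not prove contamination. Blot one reaction's worth of each yeast-derived component for both factors, against standards reaching one fiftieth of the working dose. Finally, reproduce the shift with another protein, and call nothing factor-independent until an ordinary stop gives shifted products in that mixture.

This picture rests on one human system with 6 mM magnesium, which may encourage miscoding, and other laboratories' results are mixed. Shorter or more accurate reactions may lose far more light, so let your own blot tell you how yeast behaves.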